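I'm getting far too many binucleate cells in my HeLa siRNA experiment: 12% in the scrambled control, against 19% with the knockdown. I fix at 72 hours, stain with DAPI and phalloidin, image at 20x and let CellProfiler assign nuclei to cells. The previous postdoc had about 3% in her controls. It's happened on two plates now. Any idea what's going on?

I'd first suspect CellProfiler of merging neighbours or splitting lobed nuclei, since HeLa are often crowded by 72 hours. Inspect 50 control cells it called binucleate.

If many are wrong, adjust the declumping or try Cellpose for cell outlines, and seed for 50 to 60% confluence at fixation. Beta-catenin staining shows shared borders better than phalloidin.

If they're real, compare untreated, reagent-only and scrambled wells, plus a second control siRNA. High counts with reagent alone call for less lipid, while a scramble-only effect means replacing it or dropping to 5 to 10 nM. If untreated cells are high too, test for mycoplasma and thaw an earlier passage.

Your existing plates may still be usable, so count 300 cells per condition blind before trusting that 19%.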